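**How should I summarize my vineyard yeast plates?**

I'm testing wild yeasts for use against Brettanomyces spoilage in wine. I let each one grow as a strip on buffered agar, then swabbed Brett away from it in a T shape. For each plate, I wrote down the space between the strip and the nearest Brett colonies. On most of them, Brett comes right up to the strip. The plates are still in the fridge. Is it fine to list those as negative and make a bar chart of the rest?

**Best answer**

Get the plates back out first and look at the rest of each streak. Growth touching the strip can coexist with a thin or empty patch farther along, which your nearest-colony rule would miss entirely. It's called the Eagle effect. It can occur with Streptomyces and Klebsiella pneumoniae on ISP7, though I can't tell you how often yeasts do it.

You need Brett-only plates of the same agar and age, growing uniformly from tip to tip. If you have none, rerun with several, swabbing everything evenly from one 0.5 McFarland suspension. Their variation tells you how much thinning to ignore.

Divide each test streak into normal, weakened and empty sections. Note where each begins and ends relative to the strip, and subtract to get its length. Chart total empty length and total weakened length separately. Your negatives, for these conditions, are the streaks with neither.

If Brett does better close in, note whether that growth is confluent or scattered colonies, which might be resistant variants. Keep that yeast and repeat with the stroke reversed, since a swab running dry fades in whichever direction you move it.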